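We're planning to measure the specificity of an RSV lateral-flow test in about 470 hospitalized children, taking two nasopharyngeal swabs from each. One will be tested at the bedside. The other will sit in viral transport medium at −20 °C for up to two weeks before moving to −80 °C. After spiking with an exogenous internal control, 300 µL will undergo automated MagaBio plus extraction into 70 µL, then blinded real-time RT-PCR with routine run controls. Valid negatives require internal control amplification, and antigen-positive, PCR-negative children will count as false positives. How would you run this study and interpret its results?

The strip responds to viral protein, while PCR responds to a short stretch of RNA. Without RSV, we'd see negative PCRs and an occasional line from mucus or nonspecific binding, which is what we want to count. Could a real infection look the same?

Storage at −20 °C damages RSV infectivity, and our control, added afterwards, can't reveal earlier RNA loss. But PCR needs no live virus, and antigen-positive children usually carry hundreds of times its detection limit or more. Two weeks frozen might cost a cycle or a few, whereas we'd need to lose roughly seven to ten.

The spike also can't reveal a poor second swab. Again, that swab would have to collect almost nothing from a heavily shedding child, which should be uncommon.

We can run this as planned, swabbing at the same visit, reading strips on time, avoiding repeated thawing, using PCR that covers RSV A and B, and repeating invalid runs. Specificity is the number negative on both tests divided by all valid PCR negatives. If roughly 300 are PCR-negative and six have positive strips, we'd report 98%, with a 95% interval of about 96 to 99%, and reasonably treat those six as false positives.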